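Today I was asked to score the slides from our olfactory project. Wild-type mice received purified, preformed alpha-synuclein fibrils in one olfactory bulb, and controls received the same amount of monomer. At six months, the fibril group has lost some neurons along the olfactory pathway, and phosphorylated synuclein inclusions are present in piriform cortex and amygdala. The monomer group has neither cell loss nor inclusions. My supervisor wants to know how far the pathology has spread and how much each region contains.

Neuron loss alongside downstream labeling makes me check how the protein was delivered. When an AAV drives a protein that kills the projection, dying terminals may release vector, and target neurons can then express the transgene themselves. A reporter-only group misses this because its axons survive, so that design needs a reporter co-injected with the damaging vector.

These mice received purified fibrils. There is no vector to escape and no transgene to express, so reporter co-injections and vector genome assays would answer nothing. I can score the slides in the ordinary way.

I will have them coded, confirm the injection sites, and sample matched levels of each region on both sides. Using one staining threshold, I will count inclusion-bearing neurons per unit area and compare fibrils with monomer, treating each mouse as one observation. I will record neuron density too, since dead cells drop out of the count. Inclusions in connected regions of the fibril mice, absent from controls, can be reported as spread of seeded pathology.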